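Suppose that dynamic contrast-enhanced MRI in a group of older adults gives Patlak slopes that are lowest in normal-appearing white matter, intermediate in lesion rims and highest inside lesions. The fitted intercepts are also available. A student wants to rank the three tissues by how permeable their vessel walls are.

**Do the slopes supply that ranking?**

No. They reflect permeability multiplied by vessel surface, and in older brains they often rise with plasma volume (vp), the intercept.

**Would adjusting for vp supply it?**

No. Volume is not surface, and adjustment can mask a real permeability increase.

**What should the student do?**

Check how slope and vp change across these tissues, since laboratories get differing results. Compare at similar depths, using the same repeated-measures model with and without vp. Show vp and both contrasts, and rank only leakage per tissue volume.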